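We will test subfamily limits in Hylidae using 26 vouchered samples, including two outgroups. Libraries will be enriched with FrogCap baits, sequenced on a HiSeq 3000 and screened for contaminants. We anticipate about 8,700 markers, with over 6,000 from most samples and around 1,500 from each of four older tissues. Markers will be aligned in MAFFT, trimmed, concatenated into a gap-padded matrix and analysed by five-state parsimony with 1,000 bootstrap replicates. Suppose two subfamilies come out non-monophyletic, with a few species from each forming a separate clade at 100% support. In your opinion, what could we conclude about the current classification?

You could conclude nothing about the classification from that result yet. The unexpected clade may well be produced by the way missing data are coded, especially if its members are the four older tissues.

Incomplete markers are usually tolerable in a matrix this large. When absent sequence is scored as unknown, it favours no grouping under parsimony, and 1,500 markers would normally be ample to place a species. Here, however, absent markers are padded with gaps, and five-state parsimony treats a gap as a character state alongside the four bases. Every position in a marker that two samples both failed to yield can then count as evidence of common ancestry.

The scale is overwhelming. Each older sample lacks about 7,200 of 8,700 markers, so any two must share at least 5,700 absences, while most other samples lack fewer than 2,700 in total. Degraded samples also tend to fail at the same loci. At a few hundred bases per marker, that gives very roughly a million columns pulling the poor samples together, easily enough to outweigh the substitutions linking them to their true relatives. If they belong to two subfamilies, both will appear non-monophyletic.

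The 100% bootstrap offers no reassurance. It measures how consistently resampled columns support a group, and a bias this widespread will appear in every replicate. Contaminant screening does not address it either.

Check the clade's membership against marker recovery, then recode the padding as unknown and rerun with gaps treated as missing, ideally also by maximum likelihood and on markers recovered from the older tissues. If the clade consists of those samples, I expect it to dissolve. Only if it survives reanalysis would there be grounds for reconsidering the subfamily limits.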